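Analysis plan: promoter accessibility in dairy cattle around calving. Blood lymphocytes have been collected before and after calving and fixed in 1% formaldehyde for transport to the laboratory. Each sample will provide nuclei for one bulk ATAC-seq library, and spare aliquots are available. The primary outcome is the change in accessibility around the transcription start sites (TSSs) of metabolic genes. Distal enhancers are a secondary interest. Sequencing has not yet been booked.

Fixation reverses how TSS enrichment responds to tagmentation temperature. Native nuclei score better at the customary 37 °C, whereas fixed nuclei score about half as high again at 55 °C. We will therefore provisionally tagment for 30 minutes at 55 °C, accepting slightly less enhancer coverage.

The evidence is narrow and may not extend to cattle, so we will first process spare aliquots at both temperatures and assess the following together.

1. We will divide peak aggregate TSS coverage by coverage 2 kb away to obtain enrichment.
2. We will record the mitochondrial fraction, which we expect to rise with temperature.
3. We will calculate the fraction of nuclear reads in a pooled peak set, since per-sample peaks depend on depth. Little change here will not count against 55 °C.
4. We will inspect coverage at our metabolic promoters.

Sub-nucleosomal fragment share will not inform the choice. If promoter signal improves at an affordable cost, every library will use 55 °C. Minimum depth will equal the required nuclear reads divided by one minus the mitochondrial fraction.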